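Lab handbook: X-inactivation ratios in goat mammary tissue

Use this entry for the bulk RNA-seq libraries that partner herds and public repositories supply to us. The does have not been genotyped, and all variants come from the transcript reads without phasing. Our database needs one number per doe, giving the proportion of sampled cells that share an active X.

1. Process the X and the two autosomes most similar in length identically, because some libraries are imbalanced beyond the X and merely look skewed.
2. Correct mapping bias and keep SNPs averaging 0.40–0.60 reference reads across does, to limit alignment artifacts. Take the deepest per gene, with ten reads per allele, to limit noise.
3. Mask pseudoautosomal and escape regions, since expression from both X copies dilutes skew.
4. Fold reference fractions to x = max(r, 1 − r), because phase is unknown. Fit Normal(x; μ, σ) + Normal(x; 1 − μ, σ) by maximum likelihood, using ten or more SNPs per chromosome and 0.5 ≤ μ ≤ 1.
5. **Fail the library if either autosomal μ is 0.60 or higher.** This is the decisive step, because neither bias filtering nor a tight fit along the whole X excludes a wider imbalance. The limit is empirical, so check that our autosomes usually fall beneath it.
6. Enter the X estimate for passing does only. Mark it approximate, as X-specific artifacts remain possible and near-complete skew goes undetected without DNA.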